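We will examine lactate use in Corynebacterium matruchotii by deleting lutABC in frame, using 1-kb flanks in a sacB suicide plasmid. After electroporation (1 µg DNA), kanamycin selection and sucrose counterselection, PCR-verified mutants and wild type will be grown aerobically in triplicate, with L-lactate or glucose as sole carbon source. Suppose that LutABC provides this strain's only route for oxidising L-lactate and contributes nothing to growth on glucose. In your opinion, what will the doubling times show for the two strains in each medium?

Let's follow the carbon. To grow on L-lactate alone, we must oxidise it to pyruvate, which supplies both energy and building blocks. Wild type can do that, passing the electrons into its aerobic respiratory chain. If LutABC is the only route, the mutant cannot. Glucose reaches pyruvate through glycolysis, and we have stipulated that LutABC contributes nothing there.

Could making the deletion give us a misleading phenotype? We might disturb a neighbouring gene or pick up a mutation elsewhere. However, an in-frame deletion resolved on sucrose leaves no resistance cassette, so polarity is unlikely. A general growth defect would show up on glucose, while a lactate-specific mutation would add nothing to a pathway that is already blocked. Neither is likely to alter our prediction, although restoring lutABC would confirm the attribution.

We might also see the mutant grow briefly on stored reserves or nutrients carried over with the inoculum. With washed cells, that should be a small rise that soon stops, matching a culture given no carbon source. We shouldn't fit a doubling time to it.

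So on glucose we expect essentially the same doubling time for both strains. On L-lactate, wild type should have a finite doubling time, probably longer than on glucose, though the facts given don't fix its value. The mutant should show no sustained growth on L-lactate, so we would report its doubling time as not measurable.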